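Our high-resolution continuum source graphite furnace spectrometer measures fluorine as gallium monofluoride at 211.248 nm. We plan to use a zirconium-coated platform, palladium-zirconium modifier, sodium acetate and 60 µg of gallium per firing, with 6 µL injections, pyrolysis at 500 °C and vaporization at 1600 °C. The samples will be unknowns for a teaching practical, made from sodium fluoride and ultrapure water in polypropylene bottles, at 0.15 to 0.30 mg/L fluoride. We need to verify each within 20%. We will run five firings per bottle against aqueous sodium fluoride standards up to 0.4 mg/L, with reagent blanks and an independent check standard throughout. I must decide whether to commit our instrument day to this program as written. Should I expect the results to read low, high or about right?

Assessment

Gallium monofluoride has to form in the furnace before we can measure it, so the calibration holds only if samples and standards convert fluorine into that molecule equally well. In real waters, calcium and aluminium can compete for fluorine, while abundant chloride competes for gallium. Our bottles contain only sodium fluoride in ultrapure water, just like the standards, so there is nothing to make their yields differ.

Some fluorine could escape as hydrogen fluoride during drying or pyrolysis. However, the modifiers and sodium acetate help retain it, and 500 °C followed by 1600 °C is an ordinary program for this molecule. Even if we lost a fifth, the standards would lose the same fraction, and the loss would cancel in the calculated concentration.

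The amounts also look comfortable. Six microlitres at 0.15 to 0.30 mg/L delivers 0.9 to 1.8 ng of fluorine, far above the picogram quantities this line can detect. The top standard delivers 2.4 ng, or about 0.13 nmol, against 860 nmol of gallium, so the reagent is in excess by several thousandfold. Any curvature at the upper end would show in the standards, which extend beyond our strongest unknown.

That leaves stray fluorine from reagents, containers or previous firings. Polypropylene is not a fluoropolymer and stores dilute fluoride well. The reagents contribute equally to every firing, and the blanks will reveal both that contribution and any carryover, while the independent check standard will expose a faulty stock or drift as the coating ages. As for random variation, even a pessimistic 10% scatter between firings shrinks to about 4.5% in a mean of five, comfortably within our tolerance.

We should expect the results to read about right, and we can be quite confident of verifying each bottle within 20%. The instrument day can be committed to the program as written.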